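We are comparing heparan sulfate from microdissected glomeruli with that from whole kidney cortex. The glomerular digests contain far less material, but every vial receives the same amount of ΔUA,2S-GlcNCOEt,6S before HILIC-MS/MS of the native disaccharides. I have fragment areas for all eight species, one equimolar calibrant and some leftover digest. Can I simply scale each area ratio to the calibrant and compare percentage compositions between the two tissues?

Direct scaling assumes that zero analyte gives zero signal. Your internal standard may break that assumption for its nearest relative, ΔUA,2S-GlcNAc,6S, making the scarcer glomerular material look enriched in it.

Measure that contribution first. Open a fresh run with solvent and several blanks containing just the usual spike, and inspect every disaccharide's transitions. Include a lower and a higher spike, since background proportional to dose identifies the source. Its size may depend on the lot and instrument, so you need your own value.

Rerun the digests and calibrant at one final spike concentration. For each species, let R be its summed fragment area divided by the internal standard's area, and calculate:

amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

Use the matching spiked blanks for R_blank, and keep the calibrant well above them. These amounts are semi-quantitative, and signals within the blank's scatter should be listed as not detected.

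Finally, dilute cortex digest to glomerular levels with the spike unchanged. If the uncorrected share of ΔUA,2S-GlcNAc,6S rises, input alone can mimic a tissue difference.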